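Dear student,

A microscopist would naturally assume that a membrane dye stains any membrane. Yet DiI can leave the slender tubules raised by an overexpressed protein poorly labelled, perhaps because it enters some membranes less readily. The cells making the most tubules are then the most undercounted. A label can fail on precisely the form that distinguishes your groups.

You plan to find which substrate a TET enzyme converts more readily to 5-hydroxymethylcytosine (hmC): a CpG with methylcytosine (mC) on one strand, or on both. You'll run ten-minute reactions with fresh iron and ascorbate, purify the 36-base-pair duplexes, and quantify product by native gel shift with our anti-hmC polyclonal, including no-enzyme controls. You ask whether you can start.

Your groups also yield different forms of product, so unequal visibility could masquerade as unequal production. One gives hmC/C, your counterpart of the faint tubules, and the other initially gives hmC/mC. You might credit the enzyme with the antibody's preference.

For unknown reasons, one polyclonal shifts hmC/mC and hmC/hmC but leaves hmC/C almost unbound, even when concentrated. It barely shifts mC/mC, so clean no-enzyme lanes offer no reassurance. Please first test ours on synthetic hmC/C and hmC/mC in your sequence, at 0.75 nM, with antibody at 1:100 and 1:200 overnight at 4°C. If the bound fractions differ, denature, snap-chill and greatly dilute your products, then immunoprecipitate them with an IgG control; such short strands reanneal readily, so confirm that both synthetic standards now give equal recovery.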